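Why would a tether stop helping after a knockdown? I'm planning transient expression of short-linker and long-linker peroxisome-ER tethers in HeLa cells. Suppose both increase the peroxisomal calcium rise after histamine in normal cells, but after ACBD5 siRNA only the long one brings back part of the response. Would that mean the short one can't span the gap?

Not necessarily. This pattern can occur in HeLa cells, and adding to native contacts is a different test from replacing them. Its cause is unresolved. The long tether may target better or benefit from gathering peroxisomes near the nucleus, or the short one may just be scarcer.

Image both with your sensor and a peroxisome marker in similarly bright cells. If localization differs, try matching on peroxisomal tether signal and position, and redesign if you can't. Include a non-bridging control and test the tether-by-depletion interaction across independent transfections. If it holds, report a construct-dependent difference in rescue without assigning it to spacing.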